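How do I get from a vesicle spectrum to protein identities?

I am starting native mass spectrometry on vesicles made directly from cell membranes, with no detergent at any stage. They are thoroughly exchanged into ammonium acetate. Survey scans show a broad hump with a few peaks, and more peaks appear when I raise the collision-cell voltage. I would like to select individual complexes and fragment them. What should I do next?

**Best answer:** Spectra like yours arise when proteins leave the source still wrapped in variable amounts of membrane. The collision cell frees them, but it sits after the quadrupole, too late for selection. You need release in the source, which supercharging assists.

Choose the additive by lipids per protein. Synthetic liposomes, with up to 1,000, suit strong agents such as 0.1% 3-nitrobenzyl alcohol. Membranes with about three may need nothing. Typical native membranes, at 30–50, should need only mild help, but their tendency to aggregate threatens the roughly 2,000 microscans a fragmentation spectrum takes. Ordinary glycerol supplies that help while stabilizing the vesicles.

Add it to 5% (v/v), with 500 mM ammonium acetate and around 300 μg/mL protein. Try −160 V desolvation and 300 °C, and lower the collision cell to 5 V.

This guidance has not been widely tested, so compare against your present buffer using matching emitters and settings. If more complexes resolve and the signal lasts, isolate them and apply combined electron-capture and collisional fragmentation.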